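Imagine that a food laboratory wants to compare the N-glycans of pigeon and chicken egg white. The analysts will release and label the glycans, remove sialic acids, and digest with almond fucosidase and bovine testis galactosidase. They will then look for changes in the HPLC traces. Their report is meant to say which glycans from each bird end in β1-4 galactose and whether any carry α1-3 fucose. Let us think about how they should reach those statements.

The tempting rule is that whatever does not move does not have the sugar. Zebrafish eggs show why that can fail. Their free glycans with an assigned Galβ1-4Gal cap resist this galactosidase, and the antenna fucose resists this fucosidase. The evidence is an observation without measurements, and we cannot assume it holds for glycans released from bird proteins. Our analysts have to find out.

They should start with LC-MS and count hexoses. Allow for the core, then allow one galactose for each antenna. Anything extra could be a cap, although it could also be mannose or galactose in another linkage.

They should then digest an authentic capped, fucosylated glycan with each enzyme, beside ordinary Galβ1-4GlcNAc and Lewis x controls. A tenfold dose is worth trying alongside the normal one, with no promise of success. MS must confirm cleavage of the capped antenna, because trimming a neighboring antenna also moves the peak.

If that validation fails, they should report the stubborn peaks as unresolved and use methylation analysis or NMR before declaring either sugar absent.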